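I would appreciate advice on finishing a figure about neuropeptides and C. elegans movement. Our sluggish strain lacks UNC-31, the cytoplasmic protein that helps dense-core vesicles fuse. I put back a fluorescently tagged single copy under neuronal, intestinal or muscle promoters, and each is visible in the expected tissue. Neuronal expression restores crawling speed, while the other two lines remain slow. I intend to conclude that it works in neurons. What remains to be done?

Go ahead with that conclusion. I would hesitate if you had restored a proprotein convertase, since those enter the secretory pathway and occasionally rescue from tissues with no detectable substrate. Reports are inconsistent between labs, so you would check that by comparing tissues and deleting the gene locally.

Your protein is cytoplasmic and works inside the cell that makes it. Finish as usual by measuring speed blind on several days, with mutant and wild-type animals alongside. Plot all three lines, and state that UNC-31 acting in neurons is sufficient to restore movement.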